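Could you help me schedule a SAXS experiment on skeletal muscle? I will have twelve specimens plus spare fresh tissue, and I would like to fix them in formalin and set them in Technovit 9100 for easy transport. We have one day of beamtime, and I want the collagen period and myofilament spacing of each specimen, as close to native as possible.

Ship them unembedded in refrigerated formalin, and scan within 72 hours, sealed against drying. On limited evidence, that resin removes collagen's peaks although they withstand ethanol, while myofibril peaks survive at about 1.4 times native q. Absent peaks wouldn't mean absent collagen.

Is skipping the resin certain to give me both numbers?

No. The collagen period holds within 0.25%, but even untreated post-mortem muscle sometimes lacks myofibril peaks.

Before considering any embedding, compare unprocessed, solvent-treated and fully embedded pieces from one spare specimen. For this visit, leave all twelve unembedded.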